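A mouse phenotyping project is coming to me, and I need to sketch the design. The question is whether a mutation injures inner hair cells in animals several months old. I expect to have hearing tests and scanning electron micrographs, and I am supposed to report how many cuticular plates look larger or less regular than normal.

"Normal" has to mean wild types of the same age. Inner hair cell plates in one wild-type FVB/NJ colony look regular at one to two months but are big and knobbed at four, when two-dimensional area scores cannot separate them from diap3-overexpression swelling. Those wild types seem to hear well, so hearing tests cannot vouch for my controls.

Why does it happen? It might be normal aging, or subclinical pathology peculiar to the strain or its housing. That is unsettled, and my design is the same either way.

I want at least three cochleas for each age and genotype, alike in colony, processing, position and angle, with plates and bundles scored as separate fractions of cells. I will read older and one-to-two-month wild types blind. Rare flags in both let me proceed normally. Frequent young flags send me back to review criteria and preparation and rescore. Frequent flags in the older mice alone show an age-related change without explaining it. Then I will try transmission electron microscopy on matched radial sections from same-age groups, unproven though it is for older mice, and refuse to count enlargement alone as injury.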